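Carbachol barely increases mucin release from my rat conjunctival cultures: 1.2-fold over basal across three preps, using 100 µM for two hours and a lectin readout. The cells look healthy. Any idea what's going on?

My best bet is high basal release masking the response, since your dose and timing are standard. Medium changes alone can discharge goblet cells. Wash gently, rest them serum-free for two hours, then add carbachol as a small volume of concentrate, treating vehicle wells identically.

Next time, compare freshly made carbachol at 1, 10 and 100 µM with 1 µM ionomycin, measuring mucin in both medium and lysate. A large fraction released in vehicle wells implicates handling. If only ionomycin works, suspect lost muscarinic responsiveness and use younger, unpassaged cultures. If fresh carbachol works with your old handling too, blame the stock. Little stored mucin means too few mature goblet cells, so check MUC5AC staining.

Run supernatant dilutions as well, because a saturated lectin assay flattens real differences.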